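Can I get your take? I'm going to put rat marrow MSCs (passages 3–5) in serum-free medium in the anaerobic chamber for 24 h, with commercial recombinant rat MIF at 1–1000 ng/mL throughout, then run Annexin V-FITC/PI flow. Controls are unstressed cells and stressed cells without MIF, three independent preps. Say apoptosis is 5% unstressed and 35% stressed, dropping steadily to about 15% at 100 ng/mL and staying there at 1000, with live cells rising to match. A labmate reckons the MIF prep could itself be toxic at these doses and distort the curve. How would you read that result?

Let's go through what comes out of the MIF tube. There is the protein, some buffer salts, perhaps a carrier, and a trace of endotoxin if it was made in bacteria. From a typical 100 µg/mL stock, the effective 100 ng/mL dose is a thousandfold dilution, so the buffer does very little. At a usual specification of under 1 endotoxin unit per microgram, we add under 0.1 unit per mL, roughly 10 pg/mL. That is very unlikely to kill these cells or to explain so much protection. Any carrier albumin is also tiny beside the serum we removed.

Now let's ask what toxicity would look like. It should grow with dose, pushing death back up and live cells down. We see the opposite, and another tenfold increase costs us nothing. To hide in that plateau, toxicity would have to cancel extra protection almost exactly. We can't strictly exclude that, but a saturated response is much simpler, and hidden toxicity would only mean we had underestimated the benefit.

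Could handling disguise death? Detachment can damage membranes, leftover EDTA can weaken calcium-dependent annexin binding, and washes can discard floating cells. Those steps are shared across groups, as are the plastic and chamber, so they are unlikely to create a graded MIF response, provided we pool floaters with attached cells as usual. The matching rise in live cells also tells us that apoptotic cells haven't simply moved into the PI-positive gate.

We should read this as dose-dependent protection against apoptosis from combined oxygen and serum deprivation, levelling off by about 100 ng/mL. MIF removes 20 of the 30 percentage points added by stress, or about two-thirds. Nothing in the curve suggests meaningful toxicity up to 1000 ng/mL, and 100 ng/mL is a sensible working dose.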